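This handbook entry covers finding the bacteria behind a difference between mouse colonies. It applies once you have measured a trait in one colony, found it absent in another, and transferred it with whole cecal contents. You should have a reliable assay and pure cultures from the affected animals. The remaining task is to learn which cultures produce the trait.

Most people would first dose germ-free or unaffected mice. Both can respond to complete contents yet lack partners that one isolate needs.

1. Abolish the trait in affected-colony mice with an antibiotic that spares some residents, so partners can remain.
2. Verify lasting suppression after withdrawal, because spontaneous rebound mimics a hit.
3. Give each group one isolate after treatment ends, so recovery is attributable to it.
4. Compare with saline-dosed untreated and antibiotic-only mice from the affected colony, because these define the full trait and the baseline a hit must exceed.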